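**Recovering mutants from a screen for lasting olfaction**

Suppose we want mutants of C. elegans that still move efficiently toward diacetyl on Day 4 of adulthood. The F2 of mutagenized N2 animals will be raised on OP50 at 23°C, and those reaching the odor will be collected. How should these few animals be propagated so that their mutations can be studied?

A Day 4 hermaphrodite has little sperm left, and her yield after mating depends partly on her earlier treatment. FUdR is usually kept away from breeding stock because it prevents hatching. Yet a transient exposure followed by Day 4 mating gives more progeny than mating alone, for reasons that remain unknown.

Expose synchronized animals to 25 µM FUdR between 48 and 72 hours after egg preparation, then wash them onto seeded plates without drug. Six days after egg preparation, run the chemotaxis selection without sodium azide. Pool the responders with Day 1 wild-type males. Repeat the pulse, selection and mating on their F2 descendants for a few rounds.

Success appears as stronger chemotaxis across rounds, which persists when lines founded from single animals are retested. The scheme can recover such a mutant, although that rests on one isolate and does not show it to be better than other designs.

Before committing, mate pulsed and untreated animals individually, with matched transfers and ample food, and count viable offspring. Include the pulse when extra progeny are needed and it clearly supplies them.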